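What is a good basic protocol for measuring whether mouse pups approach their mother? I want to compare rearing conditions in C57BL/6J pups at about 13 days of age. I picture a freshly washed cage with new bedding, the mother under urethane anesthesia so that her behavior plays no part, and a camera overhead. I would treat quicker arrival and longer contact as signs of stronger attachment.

The most important change is to put some of the litter's own soiled bedding on the floor. Bench experience is that most pups of this age freeze on completely clean bedding, for reasons that are unknown. A spotless cage can therefore conceal a rearing effect or make a motionless pup look weakly attached.

1. Reserve enough soiled bedding from each home cage for all of that litter's trials. Take it from the same location and at the same number of days after a cage change for every litter.
2. For a standard mouse cage, combine 30 cc with 100 cc of clean corncob and spread it evenly.
3. Lay the anesthetized mother in a consistent position. Keep her and the waiting pups warm.
4. Start one pup alone at one end and record from overhead for five minutes.
5. Clean and dry the cage before the next pup, then lay fresh mixture made from that pup's home bedding.
6. Mark zones along the mother's belly and back. Score entry into either, latency, time in the zones and mean distance to the nearer one.
7. Score immobility on its own, because staying still and moving away both produce a failure to arrive.
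8. Retain pups that never arrive as censored observations, and account for litter in the analysis.

With your strain and age, under room light of about 600 lux, expect around nine in ten normally reared pups to approach. Among pups reared with limited bedding, half to three quarters will not approach even on this floor.

The recipe is workable, but its advantage over clean bedding rests on hands-on experience, and the ratio has not been shown to be the best. Since your question concerns rearing and not nest odor, use the same recipe for every group and report immobility next to approach.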